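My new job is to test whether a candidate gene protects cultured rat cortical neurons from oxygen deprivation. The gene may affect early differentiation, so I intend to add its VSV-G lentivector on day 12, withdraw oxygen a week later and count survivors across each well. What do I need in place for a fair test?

Vector alone misses many established neurons, and those would dilute any protection I measure. Hyaluronidase increases the share transduced, and at 10–30 U/mL causes no detectable extra death by itself.

I'll add fresh bovine testicular enzyme (Type I-S) with reporter-only vector to sister wells at 0, 10 and 30 U/mL, for at least two days. I'll score death after three days, then neuron survival, percentage labelled and sensitivity to oxygen deprivation after seven, since I can't assume unchanged physiology. I'll adopt the lowest helpful dose, provided it neither costs neurons nor alters that sensitivity.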